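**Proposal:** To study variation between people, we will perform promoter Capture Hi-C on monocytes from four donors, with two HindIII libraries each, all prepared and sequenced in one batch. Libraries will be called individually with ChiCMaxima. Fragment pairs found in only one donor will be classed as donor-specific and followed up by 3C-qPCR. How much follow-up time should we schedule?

**Review:** Batch effects are the usual objection, and your single batch answers it. However, you define a difference as the absence of a call at one precise address. Undersampled peaks change address by chance, so such a definition manufactures differences. A loop common to all four donors could land on four neighbouring fragments and become four "specific" contacts, each consuming bench time.

Hold off on the schedule until you know how well duplicates match. Even good ones can agree exactly on under 10% of ChiCMaxima calls, and a caller with higher agreement needn't give truer loops. The evidence varies by lab, so check within each donor, measuring distances between nearest calls for the same bait. Derive a tolerance from these, trying 20 kb first and accepting that it blurs adjacent enhancers. Budget only for calls supported within it in both of a donor's libraries, unmatched in other donors, and visibly different in overlaid, normalized profiles.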